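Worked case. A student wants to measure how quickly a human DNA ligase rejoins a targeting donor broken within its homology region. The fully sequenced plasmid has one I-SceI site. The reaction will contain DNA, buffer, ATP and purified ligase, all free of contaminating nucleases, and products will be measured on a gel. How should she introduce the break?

Unwanted cuts elsewhere in the plasmid are the natural worry, but the sequence shows a single site.

Making ends ahead of their use can carry a cost. When such a donor is electroporated into fibrosarcoma cells, cutting it first gives roughly a third of the colonies obtained by cleaving it intracellularly, and targeting suffers too. The probable explanation is that linear molecules are degraded before they can integrate.

Such a penalty requires a passage into cells, with something there to destroy or exclude the DNA. This assay has neither. The substrate is pipetted straight into a clean reaction and meets the ligase at once.

She should therefore linearize in the ordinary way: digest to completion with I-SceI, purify the DNA, add equal amounts to each reaction, and follow the conversion of the linear band into joined products over time.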